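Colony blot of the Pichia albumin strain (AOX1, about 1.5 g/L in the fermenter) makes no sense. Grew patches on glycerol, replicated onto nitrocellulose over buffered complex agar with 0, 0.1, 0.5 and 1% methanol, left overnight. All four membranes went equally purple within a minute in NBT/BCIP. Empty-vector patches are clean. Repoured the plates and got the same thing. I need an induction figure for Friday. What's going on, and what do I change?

Most likely the blot is saturated. AOX1 derepresses slightly once glycerol runs out, and in a strain this productive, that leak overnight could give full color without methanol. Methanol vapor may also be inducing your 0% plate if the plates share a stack or box. The clean empty-vector patches show that the signal really is albumin.

Tackle both in one run. Grow cells to log phase in glycerol, wash, and spot 3 µL each at OD600 1, 0.1 and 0.01, with empty vector alongside. Add a 2% glucose plate as a properly repressed control. Box each methanol concentration separately, and keep the methanol-free plates in another incubator. Induce for about six hours, capturing on fresh nitrocellulose for only the last hour, then wash the cells off thoroughly. Dilute the AP conjugate another fivefold, aiming for color in five to ten minutes, and stop all membranes together.

To separate the causes, include a strip of albumin standards from 1 ng to 1 µg, and put a second 0% plate in the 1% box. If your spots match the plateau of the standards, you are still saturated. If the boxed 0% is darker than the isolated one, vapor is contributing. If even dilute spots on glucose stay dark, check that the stock isn't a constitutive GAP strain.

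For Friday, I'd also start a liquid series today, since it is likelier to give a usable figure. Wash an overnight BMGY culture and resuspend at OD600 1 in 25 mL of buffered medium at each methanol concentration, ideally in triplicate baffled flasks. Sample at 0, 6, 24 and 48 hours, record the OD, and refeed at 24 hours. Run 15 µL of supernatant on a Coomassie gel beside BSA standards, where you should see the 66 kDa band within a day or two. Plot albumin per OD, because methanol is also the carbon source and the higher doses will grow more cells.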